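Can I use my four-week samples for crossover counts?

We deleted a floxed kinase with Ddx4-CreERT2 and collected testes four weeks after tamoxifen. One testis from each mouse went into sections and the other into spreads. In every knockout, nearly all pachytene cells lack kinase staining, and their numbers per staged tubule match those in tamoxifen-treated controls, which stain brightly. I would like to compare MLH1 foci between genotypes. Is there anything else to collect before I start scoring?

Best answer: You can score the slides you have. A late harvest causes trouble when spermatocytes die after losing a protein and deficient precursors cannot replenish them. The population shrinks, cells with an intact gene make up more of what remains, and the phenotype looks deceptively weak. That situation calls for collection within days of dosing.

Your sections show a full pachytene population that is almost entirely kinase-negative. Deficient cells are therefore reaching the stage you want in normal numbers, and escapers have not taken over. An earlier series would use more mice without improving this comparison.

Stain the spreads for SYCP3 and MLH1, code the slides, and count foci on the chromosome axes in comparable mid-to-late pachytene nuclei. Apply the same inclusion rules to both genotypes. Calculate a mean for each mouse and treat the mouse as the replicate.

After four weeks, these cells may have lacked the kinase since before meiosis. Describe any difference as an effect of germ cell kinase loss, without assigning its origin to pachytene.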